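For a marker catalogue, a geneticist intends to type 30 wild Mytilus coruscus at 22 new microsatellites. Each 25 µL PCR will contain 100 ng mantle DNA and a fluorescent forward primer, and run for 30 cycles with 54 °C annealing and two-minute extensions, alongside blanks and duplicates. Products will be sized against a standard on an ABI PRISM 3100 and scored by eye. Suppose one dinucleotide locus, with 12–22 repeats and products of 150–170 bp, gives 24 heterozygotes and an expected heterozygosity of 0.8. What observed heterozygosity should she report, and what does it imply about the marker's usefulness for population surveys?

What the sequencer sees is the length of each fluorescent PCR product, so we need to ask whether two peaks really mean two alleles, and whether one peak could hide a second.

Dinucleotide repeats stutter, mostly giving weaker peaks 2 bp below the true product. If our mussels were really homozygous, we would see one main peak with a diminishing ladder beneath it. A heterozygote with neighbouring alleles looks different, because the shorter allele adds to the longer one's stutter and is usually as tall or taller. At 12–22 repeats, these patterns are normally easy to distinguish on a capillary instrument. One or two miscalls would move our answer by only 0.03–0.07, leaving the marker highly variable.

Could the longer allele drop out? Our products differ by at most 20 bp, the extension time is generous, and 100 ng supplies tens of thousands of genome copies. Neither length bias nor chance sampling should erase an allele.

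Primer-site mutations are a more natural worry in mussels, where null alleles are common. But these make heterozygotes look homozygous, so we would see a deficit. A null at a frequency of 0.2 would bring us down to roughly 16 heterozygotes. We expect 0.8 times 30, or 24, and we have 24. A rare null could escape notice in this sample, but nothing points to a troublesome one.

She should report an observed heterozygosity of 24/30, or 0.80, with a standard error of about 0.07. This matches the expected value, giving an inbreeding coefficient near zero and heterozygosity consistent with Hardy–Weinberg proportions. The locus is highly informative and a good candidate for population surveys.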